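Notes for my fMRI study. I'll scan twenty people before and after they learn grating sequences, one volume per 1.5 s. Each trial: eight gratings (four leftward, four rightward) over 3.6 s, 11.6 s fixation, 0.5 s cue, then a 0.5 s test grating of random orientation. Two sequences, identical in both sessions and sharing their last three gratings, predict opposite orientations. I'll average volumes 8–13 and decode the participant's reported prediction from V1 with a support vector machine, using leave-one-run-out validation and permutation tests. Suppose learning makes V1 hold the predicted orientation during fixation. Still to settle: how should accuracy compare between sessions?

Accuracy should be near 50% before learning and above chance afterwards, so I'll test the paired increase across participants.

Could the slow blood-oxygen response to the gratings mimic this? Volumes 8–13 span about 10.5–19.5 s. The gratings that differ between sequences end by 2.25 s, so their responses are well past their peak. Both sequences also have the same orientation counts and ending, leaving only a faint trace of order to decode. The test grating appears at 15.7 s and may reach the final volumes, but its random orientation adds only noise. Neither should produce an appreciable gain, whereas an orientation held through fixation fills this window and matches the reported prediction.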